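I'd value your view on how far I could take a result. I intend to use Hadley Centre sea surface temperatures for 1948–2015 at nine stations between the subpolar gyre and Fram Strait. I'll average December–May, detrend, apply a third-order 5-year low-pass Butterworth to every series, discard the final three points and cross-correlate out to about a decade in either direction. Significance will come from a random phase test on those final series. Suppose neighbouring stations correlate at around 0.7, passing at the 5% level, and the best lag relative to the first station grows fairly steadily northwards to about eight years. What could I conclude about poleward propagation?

A low-pass filter blends neighbouring years, so your 65 remaining values will carry, very roughly, 25 independent pieces of information or fewer. That makes large chance correlations easier to get, and it would worry me if you were using an ordinary significance table. But a random phase test builds surrogates with the same power spectrum, and hence the same autocorrelation, as its input. Since you supply the final filtered series, the smoothness is already built into the threshold that your 0.7 passes.

Could the filter create the lags? Run forwards and backwards, a Butterworth adds no delay. Run once, it gives every station the same phase shift, which cancels in the comparison. Smoothing broadens the correlation peaks, so individual lags may be uncertain by a year or two, but it has no way of arranging them by latitude over eight years.

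You could therefore conclude that multi-year winter–spring temperature anomalies propagate coherently poleward, taking about eight years to get from the subpolar gyre to Fram Strait. Plot lag against distance along the pathway and take the speed from the overall slope. For a path of roughly 3,000–4,000 km, that comes to around 1–2 cm/s. Report this as the propagation speed of the surface anomalies, which is consistent with their being carried along the Atlantic inflow, though much more slowly than water in the current's core.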